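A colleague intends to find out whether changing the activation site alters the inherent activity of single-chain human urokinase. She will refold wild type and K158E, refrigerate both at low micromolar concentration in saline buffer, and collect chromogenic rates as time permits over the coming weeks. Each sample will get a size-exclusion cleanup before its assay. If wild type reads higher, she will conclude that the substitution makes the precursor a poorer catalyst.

The comparison could give that result through storage alone. Under these conditions, refolded wild type gains about tenfold in activity in a month, because active two-chain urokinase converts precursor into more of itself. The gap between her proteins would depend on when she measured it.

K158E is not a fixed baseline either. Despite its resistance to plasmin, its measured activity goes up slightly, for reasons that remain unsettled. When the precursor does so little, a trace of active enzyme can account for most of a reading.

Her cleanup would not repair this. Two-chain urokinase is held together by a disulfide and has practically the same mass as the precursor, so the two emerge together.

The most useful change is to put both proteins into 10 mM benzamidine directly after purification. Her column then has a real purpose, which is to strip out this reversible inhibitor just before use so that carryover does not slow the reaction. She should go straight from column to assay, where 100 nM protein with 50 µM S-2444 at pH 7.4 and 37 °C is suitable.

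This routine is workable, but how far it holds back activation is not established. To check her own storage, she should measure a batch when fresh and again after her usual delay, matching the concentration and removing the inhibitor each time. Each age needs several independent runs, corrected for the blank and normalised to a two-chain standard. An increase that exceeds the run-to-run scatter shows that storage is adding to her signal.

Finally, her conclusion needs narrowing. Even fresh samples could owe their signal to traces of two-chain enzyme, so a higher reading does not by itself identify the better catalyst. She should proceed with inhibited stocks and present the two rates as separate upper limits on intrinsic activity.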